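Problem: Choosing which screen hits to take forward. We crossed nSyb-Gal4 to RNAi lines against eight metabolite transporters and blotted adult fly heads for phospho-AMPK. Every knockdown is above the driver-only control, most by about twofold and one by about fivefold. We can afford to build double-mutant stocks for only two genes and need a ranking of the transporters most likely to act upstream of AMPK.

Solution: Reset the baseline before choosing. Neuronal expression of a hairpin can roughly double or triple head phospho-AMPK even when the hairpin targets nothing in the fly. Driver-only animals express no hairpin, so most of your list could be false hits.

Cross nSyb-Gal4 to a GFP or luciferase hairpin, matching vector, hairpin type, insertion site and background where possible. Also drive two or three hairpins against genes with no expected AMPK connection. Rear these with the candidates, driver-only flies and undriven flies, then measure phospho-AMPK, total AMPK and a loading control on shared gels.

For each transporter, divide the normalized knockdown signal by the driven non-targeting signal. Test that contrast and calculate its confidence interval. Advance only genes clearly above the spread of control hairpins, even if that leaves a slot empty. The fivefold hit is your best prospect, while the twofold hits remain unresolved.

Before building stocks, confirm with a single mutant or neuronal CRISPR. Another hairpin could simply repeat the artifact. Evidence for its size is limited, so let your own controls set the cutoff.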